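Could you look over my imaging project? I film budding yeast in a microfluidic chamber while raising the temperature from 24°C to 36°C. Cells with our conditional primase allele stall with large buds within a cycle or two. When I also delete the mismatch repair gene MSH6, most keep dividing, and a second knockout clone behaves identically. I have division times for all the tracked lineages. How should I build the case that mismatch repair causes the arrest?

Start by finding out whether the dividing cells are still short of primase. Heat-sensitive proteins are often degraded, and a clone that has regained the protein could produce exactly these movies. Faulty replication can generate suppressors, losing MSH6 adds more mutations, and slow growth selects the winners, possibly even at 24°C. Both clones faced that pressure, so neither their agreement nor more tracking settles the cause.

1. Grow the two filmed clones, the primase single mutant and wild type in flasks at 24°C. Shift to 36°C until the single mutant loses the affected subunit, then immunoblot all four with a loading control.
2. If the clones retain more subunit, describe the divisions as accompanying restored primase, and set the repair explanation aside.
3. Before blaming a suppressor, backcross, reintroduce MSH6 and sequence the primase allele. The knockout might itself raise abundance.
4. If the subunit stays scarce, test another mismatch repair deletion, such as PMS1.

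Argue for the pathway only when primase remains low, the second deletion agrees, and rescue segregates with the knockout and disappears on complementation.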